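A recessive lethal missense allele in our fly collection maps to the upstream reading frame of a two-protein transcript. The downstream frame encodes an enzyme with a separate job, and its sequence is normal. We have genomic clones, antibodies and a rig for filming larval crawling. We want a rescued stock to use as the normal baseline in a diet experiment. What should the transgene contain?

Put both intact coding sequences in the transgene, in their natural arrangement. The reason follows from how the enzyme is made.

At steady state, its abundance is P = mt/d, where m is message abundance, t is translation rate per message and d is the protein's decay constant. A normal enzyme sequence guarantees neither m nor t, since the upstream mutation sits on the same RNA. With d unchanged, mutants retain a fraction f = (mutant mt)/(wild-type mt).

An upstream-only transgene makes no enzyme, so the level stays at f. If f is around one half, larvae may survive yet crawl poorly. A complete transgene adds a contribution c, giving f + c, which can reach normal.

Estimate these levels with replicated westerns before the mutants die, calculating (enzyme/loading control) divided by the same ratio in wild type. Use a promoter known to rescue, and confirm that the stock crawls like background-matched wild type. The algebra shows only that depletion is possible. Direct evidence is limited to one allele, with the mechanism unsettled, so your measurements must decide.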